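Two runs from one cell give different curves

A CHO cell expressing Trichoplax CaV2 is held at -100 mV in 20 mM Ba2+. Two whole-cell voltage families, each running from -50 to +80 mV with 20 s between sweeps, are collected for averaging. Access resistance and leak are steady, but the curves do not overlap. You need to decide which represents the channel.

Barium currents through Trichoplax CaV2 get smaller as pulses accumulate, even when 60 s at -100 mV separates them. Neither curve is trustworthy, because the decline also affects later steps within the first run. Averaging or changing cells will not remove it.

To stop it, insert a 50 ms segment at -200 mV between the -100 mV baseline and every test step, with no gap before the test. Try 200 ms tests, lengthen the rests to 30 s to allow for ordinary slow recovery, and collect both families again. Include the segment in any Ca2+ recordings you will compare with them. The Ba2+ curves should now agree and peak around 0 mV.

To verify the fix, deliver a train of +10 mV steps with and without the segment in each ion. It should stabilize Ba2+ amplitudes and make no difference in Ca2+. Rising leak may mean that the hyperpolarization is damaging the seal.

Why this works is unresolved. Investigate other causes if the decline continues or appears in calcium too.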